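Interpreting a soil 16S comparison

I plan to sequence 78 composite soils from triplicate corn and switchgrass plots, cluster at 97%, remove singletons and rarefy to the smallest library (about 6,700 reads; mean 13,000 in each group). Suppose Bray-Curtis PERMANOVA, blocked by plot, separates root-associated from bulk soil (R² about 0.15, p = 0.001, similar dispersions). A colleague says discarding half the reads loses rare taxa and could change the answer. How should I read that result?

The objection turns on which taxa are lost and how much they contribute to Bray-Curtis dissimilarity. An OTU at 1% abundance yields about 67 reads after rarefying, and one at 0.1% yields about seven and is almost always detected. At 0.01%, the chance of detection falls from roughly 73% at 13,000 reads to 49% at 6,700. Rare taxa are therefore lost, mainly those already represented by one or two reads.

Bray-Curtis weights taxa by abundance, and random subsampling preserves expected proportions. Halving the depth raises counting noise about 1.4-fold, so soil's long tail of rare OTUs adds some background dissimilarity both within and between groups. That tends to lower R² slightly. To manufacture a separation, the loss would have to affect the groups differently, yet they start at the same mean depth and finish at an identical one. For scale, an arbitrary two-group split of 78 samples explains roughly 1/77, or 1.3%, of the variation, against the observed 15%. Keeping every read would most likely leave the separation unchanged or a little sharper.

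The result should be read as a real difference in composition between root-associated and bulk soil, accounting for about 15% of the variation. Blocking accounts for plot differences, and similar dispersions support a shift in average composition. The colleague's point limits claims about individual very rare taxa or total richness, but it does not undermine this comparison, and the rarefaction can stand as planned.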